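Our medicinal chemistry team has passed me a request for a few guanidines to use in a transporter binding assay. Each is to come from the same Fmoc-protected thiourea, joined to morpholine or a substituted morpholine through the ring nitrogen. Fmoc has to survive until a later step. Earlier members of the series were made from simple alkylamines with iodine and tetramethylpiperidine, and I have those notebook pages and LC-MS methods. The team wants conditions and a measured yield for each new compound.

The new partners are secondary amines, which changes my choice of base. Iodine converts the thiourea to a carbodiimide, and tetramethylpiperidine has an NH of its own that can attack it. Primary amines couple well regardless, but against a morpholine nitrogen I should expect the hindered base to compete and supply the main side products. Lowering its loading would not remove that route.

I will switch to N-ethylmorpholine and use a lot of it. Being tertiary, it forms no stable guanidine, and it is mild enough that a large excess helps the yield while Fmoc stays on. I will start with 1.1 equivalents of amine in dry dichloromethane, add 1.2 of iodine and 10–20 of N-ethylmorpholine, then add the thiourea and stir at room temperature.

The support for this comes from morpholino nucleosides, so my amines need a pilot. I will compare roughly 5, 10 and 20 equivalents of base and keep the level where the yield plateaus. By LC-MS I will look for thiourea plus amine minus 33.99 Da, and for Fmoc loss 222.07 Da below that.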